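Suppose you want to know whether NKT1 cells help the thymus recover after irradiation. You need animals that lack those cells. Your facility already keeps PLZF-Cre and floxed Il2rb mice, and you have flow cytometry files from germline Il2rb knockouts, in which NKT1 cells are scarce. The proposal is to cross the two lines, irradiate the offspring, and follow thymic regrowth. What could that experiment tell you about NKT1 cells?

Most people would borrow the germline depletion, label the offspring NKT1-deficient, and start calculating group sizes. But you should expect these mice to have about the usual number of NKT1 cells. PLZF-Cre removes Il2rb gradually as the cells mature, misses some altogether, and leaves deleted cells carrying some CD122. If regrowth were normal, you might dismiss a population you had never removed.

So before irradiating anything, take a few thymi and count the subsets. At each of stages 0 to 3, measure excision, ideally with a reporter in the allele. Then stain CD122, subtract background from both deleted cells and controls of the same stage, and divide the first value by the second. That tells you how much receptor remains. Only when most cells lose it ahead of the step that needs it have you grounds to expect depletion. Lower Bcl-2 won't do as evidence, because it can fall while the cells survive.

Other alleles may behave differently, which is why you measure. If the NKT1 cells are there, choose and validate another model.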